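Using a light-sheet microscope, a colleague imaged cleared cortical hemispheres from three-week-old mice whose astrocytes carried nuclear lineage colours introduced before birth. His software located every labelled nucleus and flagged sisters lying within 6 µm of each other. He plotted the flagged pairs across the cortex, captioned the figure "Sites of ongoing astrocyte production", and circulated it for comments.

The caption should read "Distribution of closely apposed sisters". At three weeks, expect roughly 20% of labelled astrocytes in such pairs, just as in the first week, although proliferation has all but ceased. Sisters born later disperse less and appear to settle together, and imaging a larger volume cannot tell old pairs from new ones. To map production, he should stain matched tissue for Ki67 and plot positive labelled astrocytes / all labelled astrocytes by location. Scoring Ki67 within the flagged pairs would also test his original interpretation.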